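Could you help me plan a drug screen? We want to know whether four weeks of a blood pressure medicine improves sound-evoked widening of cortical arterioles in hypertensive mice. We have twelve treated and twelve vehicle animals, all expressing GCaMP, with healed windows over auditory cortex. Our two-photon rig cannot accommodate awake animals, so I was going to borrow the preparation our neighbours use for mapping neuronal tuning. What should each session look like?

The usual approach is to copy a calcium imaging protocol, which often includes chlorprothixene, and keep isoflurane to a minimum because it widens vessels. Yet chlorprothixene can nearly abolish evoked arteriolar dilation while wide-field calcium responses look almost normal. Longer sounds do not restore it, so an effective medicine could appear useless.

1. Induce briefly, then hold both groups at about 1% isoflurane. Leave out chlorprothixene, even as premedication, because its effect may persist in combination. At this isoflurane dose, dilation comes late but is preserved or enlarged. Above roughly 1.5%, it reportedly shrinks.
2. Wait for resting diameter to settle.
3. Find the responsive area and separate arteries from veins with dual-wavelength intrinsic imaging.
4. Choose vessels of similar width and depth in both groups, since both affect timing.
5. Start with 2 seconds of white noise at 80 dB, and include silent trials.
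6. Use anaesthetised pilot traces to choose a peak window that catches the late maximum and a trial spacing that allows full recovery.
7. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report onset time, peak time and baseline diameter too, especially as your medicine may change resting tone.

The chlorprothixene evidence is thin, results differ between labs, and your hypertensive model needs its own pilot. Before the screen, confirm in vehicle mice and a few healthy mice that dilation clearly exceeds the fluctuations in silent trials. Weak responses in enlarged vessels suggest too much isoflurane. Unusually still vessels with intact calcium signals suggest that a drug is suppressing the vascular response.

Even light isoflurane alters neuronal activity and its coupling to blood volume, so any claim that treatment restores normal coupling would need awake imaging.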